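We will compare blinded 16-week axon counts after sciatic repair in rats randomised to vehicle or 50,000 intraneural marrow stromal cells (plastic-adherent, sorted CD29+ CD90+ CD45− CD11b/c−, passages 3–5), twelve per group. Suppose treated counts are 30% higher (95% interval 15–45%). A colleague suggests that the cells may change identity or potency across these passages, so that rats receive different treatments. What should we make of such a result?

Your colleague's concern has a real basis. Isolation by adherence and expansion over a few passages, standardised largely on human marrow, assumes that stromal cells outgrow blood-derived cells and remain fairly stable. Rodent cultures can retain macrophages, but your CD45 and CD11b/c exclusion deals with that source of changing composition. Rat stromal cells generally expand well, and passages 3–5 are an ordinary early window, spanning roughly three to six doublings. CD29 and CD90 don't guarantee potency, so some drift is possible, but a wholesale change of identity is unlikely. Any benefit also probably depends more on secreted factors than on differentiation.

Even substantial drift would not create a false difference from vehicle. If passage 5 cells were weaker, they would dilute the average benefit and add scatter among treated rats, which your interval already reflects. Passage would matter if you claimed that all three work equally well, and with perhaps four rats per passage you could not establish that.

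The endpoint sets a separate limit. Regenerating axons branch, so more profiles need not mean more neurons reaching their targets. Pruning by 16 weeks reduces this excess without eliminating it, which leaves the count valid but makes functional recovery a separate question.

I would take the result as good evidence that this preparation, used at passages 3–5, raises 16-week axon counts by about 30%, plausibly 15–45%, relative to vehicle. Record each rat's passage and report the effect as an average over that range. Possible drift is no reason to discount it.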